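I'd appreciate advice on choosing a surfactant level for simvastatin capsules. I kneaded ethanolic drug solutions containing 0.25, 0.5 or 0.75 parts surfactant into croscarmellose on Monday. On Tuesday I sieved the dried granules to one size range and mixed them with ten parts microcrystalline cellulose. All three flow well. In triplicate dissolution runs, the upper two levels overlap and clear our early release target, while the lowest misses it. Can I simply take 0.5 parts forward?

Yes, that is a sound choice. The thing I looked for in your description was when the cellulose went in. If it is present while a drug solution dries, it can change the release rate, sometimes slowing it so that additional surfactant makes little difference. It can also speed release, and reports from different labs are inconsistent, so anyone using that route should check it against a dry blend and against adding the cellulose afterwards.

Your cellulose went in on Tuesday, when the granules were already dry. It never met the solution, so that effect cannot explain why your upper two levels overlap. You also have direct release measurements that meet your target. Carry on with the usual selection.

1. Check the assay and content uniformity of each blend. Granules can separate from a finer filler, and uneven doses would distort the percentages dissolved.
2. Look at the individual vessels as well as the means. The 0.5-part batch should clear the target by a comfortable margin relative to their scatter.
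3. Take the lowest level that passes reliably. From your description, that is 0.5 parts, and the extra surfactant at 0.75 offers no evident benefit.
4. Record flow as Carr's index, which is 100 × (tapped density − bulk density) / tapped density. A value around 20% or under is a reasonable goal.
5. Make an independent batch by the same process, run your routine residual solvent test, and repeat dissolution on the filled capsules under the same conditions.
6. Put those capsules into your normal stability programme, following both drug content and release during storage.

Write the present sequence of operations and the sieve range into the batch record so that they survive scale-up. If the confirmation batch passes, there is no reason to rework the process.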